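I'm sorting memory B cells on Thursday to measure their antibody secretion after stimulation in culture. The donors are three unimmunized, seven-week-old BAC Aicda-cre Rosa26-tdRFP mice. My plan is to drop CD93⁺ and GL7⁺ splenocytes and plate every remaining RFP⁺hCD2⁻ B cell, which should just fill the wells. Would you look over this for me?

Your wells could hold mostly naive cells, because Cre can act during development and the color persists after CD93 disappears. Not every lab sees this, so stain a spleen beforehand. Divide the RFP⁺ percentage among transitional T2 cells by that among mature non-germinal-center cells. A result near one suggests development explains most labeling, assuming constant labeling and similar survival.

On Thursday, plate only those RFP⁺hCD2⁻ cells that are also IgM⁻IgD⁻, ideally IgG⁺ or IgA⁺. You will sacrifice unswitched memory and most of your yield, so add donors or use fewer wells.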